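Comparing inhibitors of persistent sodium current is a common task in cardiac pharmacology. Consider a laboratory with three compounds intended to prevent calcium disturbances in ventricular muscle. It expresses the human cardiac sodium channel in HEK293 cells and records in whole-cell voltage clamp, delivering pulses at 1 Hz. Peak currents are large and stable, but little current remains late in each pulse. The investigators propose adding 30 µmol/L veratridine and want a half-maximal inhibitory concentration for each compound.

Proceed with micromolar veratridine as proposed, and construct ordinary concentration-response curves. The signal comes directly from modified channels, so a substantial number must be modified to measure inhibition accurately.

Such a dose would be a mistake in intact, paced adult mouse ventricular myocytes. In those cells, roughly 20 nmol/L can elicit unpaced calcium transients, and higher doses can cause irreversible overload. The likely reason is that prolonged depolarization and accumulating sodium drive calcium loading through sodium/calcium exchange. Here the recording is made from voltage-clamped HEK293 cells. Their voltage is imposed, their sodium is set by the pipette, and they have no cardiac calcium cycle to amplify the effect. A nanomolar dose would simply give too little signal.

Begin by letting the pipette solution equilibrate, compensating series resistance, and recording a stable baseline. Apply veratridine while pulsing until the late current is steady. Use one pulse protocol throughout, because both veratridine and many inhibitors act in a use-dependent manner.

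Next, add increasing concentrations of one compound while keeping veratridine and solvent constant. At each plateau, measure mean current in a fixed window near the end of the pulse. Wash back into veratridine alone to check recovery, then block the sodium channels completely and subtract the residual current from all measurements. Run vehicle controls of the same duration to reveal rundown.

For each concentration, calculate fractional inhibition as 1 − (late current with compound)/(late current with veratridine alone). Fit a Hill curve to obtain the half-maximal concentration, and repeat across cells and independent cultures for all three compounds.

Finally, assess peak current separately to judge selectivity. Report the veratridine concentration and voltage protocol beside each estimate, since both can influence apparent potency.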